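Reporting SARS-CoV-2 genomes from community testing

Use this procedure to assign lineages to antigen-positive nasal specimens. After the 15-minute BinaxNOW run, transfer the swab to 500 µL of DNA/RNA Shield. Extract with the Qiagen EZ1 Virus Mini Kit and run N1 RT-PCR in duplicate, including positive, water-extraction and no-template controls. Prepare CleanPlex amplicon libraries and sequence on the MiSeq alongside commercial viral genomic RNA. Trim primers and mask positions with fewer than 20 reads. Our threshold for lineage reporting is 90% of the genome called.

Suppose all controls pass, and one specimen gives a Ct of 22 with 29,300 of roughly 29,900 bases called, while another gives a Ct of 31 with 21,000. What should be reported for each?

Your specimens differ from the commercial RNA in having spent 15 minutes in antigen-test buffer, so that control cannot reveal RNA degraded or left on the card. However, the exposure is brief, Shield then stabilises what remains, and short amplicons tolerate fragmentation. Any loss would raise the Ct and reduce coverage, both of which you measure on the specimen itself, and it would not create another lineage's mutations. A Ct of 22 with near-complete coverage shows that ample RNA survived.

Primer mismatches could also cause dropouts that the control would not share. These become masked positions, though, and about 600 missing bases would rarely obscure a lineage. For the weaker specimen, low template readily explains the gaps.

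Report the Ct 22 specimen as SARS-CoV-2 RNA detected, with its assigned lineage, since about 98% of the genome was called. Report the Ct 31 specimen as SARS-CoV-2 RNA detected, lineage not assigned because of insufficient coverage. Its roughly 70% falls well short of your 90% threshold (about 26,900 bases), even if the software offers a lineage. If that lineage matters, request a fresh swab promptly.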